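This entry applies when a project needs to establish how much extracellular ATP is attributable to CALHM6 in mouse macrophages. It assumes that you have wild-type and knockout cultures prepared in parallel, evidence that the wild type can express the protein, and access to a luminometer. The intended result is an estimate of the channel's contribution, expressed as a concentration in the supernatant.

CALHM6-dependent ATP emerges slowly during activation, probably because the protein must first travel from the cell interior to the surface. Briefly removing calcium, as for CALHM1, reveals none even when expression is high.

1. Seed 150,000 resting macrophages per well of a 48-well plate. Keep densities equal, because contact may influence release.
2. Retain normal medium, including calcium and magnesium, since chelation is unnecessary.
3. Add 50 µg/ml poly(I:C) and 100 ng/ml LPS to activate the cells, reserving unstimulated wells of each genotype as baselines.
4. At the same moment, bring all wells to 1 mM ARL 67156, which protects ATP from extracellular enzymes.
5. Wait three hours at 37°C. Do not replace the medium, because it holds your signal.
6. Measure supernatants by luciferase with nanomolar standards in the same medium, since its composition affects light output. Check LDH, because damaged cells also spill ATP.
7. Subtract each genotype's baseline, then subtract knockout from wild type to remove release by other routes.

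Support for these settings is limited, so verify the timing with your own cultures.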